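A contact assay is meant to reveal how little insecticide will kill an insect. Yet a greasy compound, fully dissolved in ethanol, can seem harmless on citrus psyllids until a trace of surfactant is included, which probably helps it spread over and enter their waxy surface. In general, an apparent potency reflects both what a molecule does and how much of it gets in.

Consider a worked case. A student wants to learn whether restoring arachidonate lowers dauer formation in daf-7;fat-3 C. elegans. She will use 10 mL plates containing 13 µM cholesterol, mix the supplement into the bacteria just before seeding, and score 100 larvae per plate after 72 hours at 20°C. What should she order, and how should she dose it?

Her supplement must pass from the surroundings into an intact animal. Whenever that passage is inefficient, an active substance looks weak, however well it dissolves. The treated lawn is her insecticide droplet, and the worm's membranes are the counterpart of the wax. Poor uptake would leave dauer counts high and suggest, wrongly, that arachidonate is irrelevant.

The analogy does not supply the remedy, which here is a matter of chemical form. At 50 µM, methyl arachidonate reduces dauer formation whereas the free acid does not. Better permeability is the presumed explanation, and the salt probably behaves like the acid.

She should therefore order the high-purity methyl ester, dissolve it in ethanol at 100 mM (31.9 mg/mL), and freeze it under inert gas. The dose is calculated over the agar volume, so each plate's bacteria receive 5 µL immediately before seeding, and controls receive 5 µL of ethanol. Rescue may be partial. If there is none, she should verify delivery by measuring the lipid or its products in washed worms.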